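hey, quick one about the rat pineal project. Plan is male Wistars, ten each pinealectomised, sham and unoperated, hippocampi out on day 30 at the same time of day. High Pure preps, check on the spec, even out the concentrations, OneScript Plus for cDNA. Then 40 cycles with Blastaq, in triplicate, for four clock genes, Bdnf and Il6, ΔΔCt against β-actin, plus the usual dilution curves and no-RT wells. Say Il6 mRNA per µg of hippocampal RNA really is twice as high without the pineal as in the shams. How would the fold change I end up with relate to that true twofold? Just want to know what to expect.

Let's follow the RNA along the bench and look for anything that treats the groups differently, because shared losses cancel in ΔΔCt. The High Pure lysis salts and ethanol washes can inhibit enzymes if carried over, and fatty brain tissue can reduce column yield, but neither should depend on whether the rat had a pineal. The spec counts residual DNA as RNA, and tubes can adsorb a little material during dilution, but β-actin corrects those loading errors. OneScript Plus may copy Il6 and actin with different yields, and that also cancels between groups.

At the PCR, the BlasTaq mix's dye reports any double-stranded product. Il6 is scarce in resting hippocampus, so could DNA that escaped the DNase, or primer dimers, flatten our difference? Background equal to the sham signal would turn 2 into 3/2, or 1.5. But if the no-RT wells are five cycles later, background is about 3% and we get 1.97. Those wells and the melt curves would expose anything large enough to matter. The dilution curves cover efficiency, where even 90% treated as 100% only turns 2 into about 2.1.

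That leaves our denominator. We measure the Il6 fold change divided by the β-actin fold change per µg of RNA. A 20% rise in actin would give us 1.67, and it would have to double to erase the effect. We have little reason to expect a large shift thirty days on, against shams killed at the same hour. Since we load equal RNA, the raw actin Cts will show us directly.

So we should expect roughly the true twofold: Il6 about one cycle earlier, actin steady, and ΔΔCt near −1 with the shams as calibrator. With ten rats per group, ordinary scatter might put the estimate at roughly 1.5 to 2.7, but nothing in this workflow should appreciably compress or inflate it.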